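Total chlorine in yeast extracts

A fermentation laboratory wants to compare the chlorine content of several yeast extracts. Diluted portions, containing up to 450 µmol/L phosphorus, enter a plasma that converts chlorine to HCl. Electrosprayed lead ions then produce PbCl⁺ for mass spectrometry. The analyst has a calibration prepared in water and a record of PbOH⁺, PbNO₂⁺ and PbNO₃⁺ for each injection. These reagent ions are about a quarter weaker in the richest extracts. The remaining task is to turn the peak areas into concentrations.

A reagent ion that disappears from its usual mass may have become another working reagent. Phosphoric acid formed from the extract converts lead ions to PbH₂PO₄⁺, which probably still reacts with HCl because lead favors chloride. Expect the chlorine signal to lose only about a third as much as the original reagent ions. Dividing by their intensity would inflate the richest extracts' results by roughly a fifth.

First, confirm the choice of metal. Aqueous formation constants are a useful guide to gas-phase selectivity. Look for a multiply charged metal whose first chloride constant has log K above 1 and exceeds its nitrate constant. Consider nitrite too, since the plasma makes HNO₂, and reject strongly hydrolyzing metals, which supply few reagent ions.

Second, compare candidates by sensitivity and by reactivity, which is sensitivity divided by total reagent ion intensity, including hydrates. Lead does well on both counts. Its matrix tolerance does not carry over to an unselective metal such as barium.

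Third, and most importantly, measure the suppression itself. Inject one chlorine concentration at increasing phosphorus levels spanning the extracts. Record S, the chlorine response relative to the clean standard, and f, the fraction of original reagent ions left. Scan widely for new lead ions.

Fourth, interpolate by fitting S ≈ f + α(1 − f), where α is the apparent relative reactivity of the converted ions. A value near 0.7 is a starting expectation, but the formula is unvalidated and needs refitting for each setup and matrix.

Finally, subtract blanks and divide each apparent concentration by S. Chloride in the lead electrolyte can raise those blanks and worsen detection limits. Because the evidence comes from model compounds in one laboratory, verify the correction by spike recovery in actual extracts, and dilute any that exceed about 500 µmol/L phosphorus.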